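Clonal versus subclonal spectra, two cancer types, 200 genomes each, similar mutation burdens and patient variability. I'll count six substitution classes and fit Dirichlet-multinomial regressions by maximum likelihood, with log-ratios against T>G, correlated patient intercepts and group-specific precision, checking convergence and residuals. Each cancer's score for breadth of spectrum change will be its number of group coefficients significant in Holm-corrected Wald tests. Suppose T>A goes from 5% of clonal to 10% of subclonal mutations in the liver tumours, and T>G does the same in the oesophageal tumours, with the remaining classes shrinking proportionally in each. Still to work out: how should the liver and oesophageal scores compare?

Let's follow the mutations through to the score. We sort them into clonal and subclonal, then into six classes, and take proportions. In each cancer, one class rises from 5% to 10%, and the other five shrink to 90/95 of their former share. So far, we have the same change under different labels.

Next we divide by T>G and take logs, leaving five coefficients and none for T>G itself. Where does each change go? In liver, T>G shrinks along with the other unaffected classes, so the shrinkage cancels in four ratios. Only T>A against T>G moves, by ln(2 × 95/90), or about 0.75. In oesophagus, the class that doubles is our denominator. Its change passes into every ratio, and all five coefficients become about −0.75.

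Could the testing step erase that difference through lack of power? With 200 paired genomes and hundreds or more mutations per group, we might expect standard errors of roughly 0.1 or less. They would need to approach 0.3 before these effects became borderline. Holm correction won't merge the five oesophageal results, because each null hypothesis really is false. The intercepts and precisions handle variability, and the diagnostics can look fine, since the model describes both cancers correctly. The distortion enters when we count coefficients.

We should therefore expect liver to score 1 and oesophagus 5, with an occasional extra false positive in liver, although the changes are equally broad. Using T>A as the reference would reverse the ranking. We should replace the count with a joint five-degree-of-freedom test for any change, and compare the fitted spectra using a reference-free measure such as Aitchison distance. To describe breadth, we can examine centred log-ratio changes, which show the same pattern in both cancers: one class up by about 0.62 and five down by about 0.12.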